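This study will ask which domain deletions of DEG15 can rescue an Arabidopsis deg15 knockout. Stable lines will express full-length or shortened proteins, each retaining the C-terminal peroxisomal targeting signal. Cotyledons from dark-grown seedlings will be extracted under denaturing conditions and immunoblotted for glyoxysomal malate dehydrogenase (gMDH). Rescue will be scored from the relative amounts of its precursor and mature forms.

Mature gMDH will serve as the readout, as proposed. Additional substrates would be necessary for recombinant enzyme in a tube, where this cut is reportedly not unique to DEG15 and cannot prove specificity. Our samples are dark-grown Arabidopsis cotyledons. In that tissue gMDH does not mature without DEG15, and its processing tracks that of thiolase, so the ordinary interpretation holds.

Sampling. Several independent lines per construct will be grown together and harvested at the same age. The independent line will be the unit of replication, because expression varies with insertion site.

Controls. Every blot will carry wild type, the untransformed knockout and a full-length DEG15 line. The knockout marks the precursor position. Full-length DEG15 restores processing and provides the positive control. Blots on which these controls do not give distinguishable precursor and mature bands will be rerun.

Measurement. Both bands will be quantified from unsaturated images after subtraction of local background. The processed fraction will be calculated as mature signal divided by the sum of mature and precursor signals. Repeat blots will be averaged within each line, and all line values will be displayed beside the controls.

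Protein detection. The same extracts will be probed for DEG15 with an antibody against a region retained in the variant. A deletion could prevent the protein from accumulating, so a line with neither processing nor detectable DEG15 will be recorded as uninformative.

Classification. Variants that reproducibly restore mature gMDH will be scored as rescuing, with the extent reported relative to the full-length construct. Variants whose protein is detectable but whose pattern matches the knockout will be scored as failing to rescue.

We will assign these scores from the gMDH blots without adding a panel of other precursors.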